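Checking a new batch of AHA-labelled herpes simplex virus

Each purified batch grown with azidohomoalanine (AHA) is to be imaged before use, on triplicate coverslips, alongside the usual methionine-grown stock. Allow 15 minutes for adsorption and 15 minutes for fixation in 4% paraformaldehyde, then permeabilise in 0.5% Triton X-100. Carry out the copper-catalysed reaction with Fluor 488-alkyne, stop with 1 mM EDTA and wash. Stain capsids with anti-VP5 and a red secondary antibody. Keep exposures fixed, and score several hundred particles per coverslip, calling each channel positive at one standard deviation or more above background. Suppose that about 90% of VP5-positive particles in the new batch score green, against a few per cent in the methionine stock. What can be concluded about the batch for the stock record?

Interpretation

VP5 staining identifies capsid-containing particles independently of the click reaction, so the fraction that also scores green measures how many carry detectable label. AHA replaces methionine in newly made proteins and provides the azide to which the dye is coupled.

Green signal could in principle come from dye sticking to particles, or from the slow copper-dependent reaction of alkynes with protein thiols, neither of which needs AHA. The methionine-grown stock tests this directly. It contains essentially the same viral proteins and receives the same fixation, permeabilisation, copper, dye, washes and exposure. If azide-independent staining were responsible for the signal in the new batch, most control particles would be green too. Only a few per cent are, so it cannot account for a figure of 90%. The same comparison shows that autofluorescence, bleed-through from the red channel and the fairly permissive threshold together produce few false positives.

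With several hundred particles per coverslip, counting uncertainty is roughly three or four percentage points on each, which is tiny beside the difference between stocks. Correcting for background barely alters the estimate. For example, a control rate of 3% gives (90 − 3)/(100 − 3), which is still about 90%. The remaining particles may be unlabelled or simply below the detection threshold. The score describes the proportion of particles labelled, rather than the extent of methionine replacement or the infectious titre.

Stock record

Enter the batch number, the counts for each coverslip of both stocks, and the exposure and threshold settings. The batch is successfully labelled, with about 90% of VP5-positive particles carrying click-detectable AHA, against a background of a few per cent in the methionine control. It passes the labelling check and is suitable for click-based imaging.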